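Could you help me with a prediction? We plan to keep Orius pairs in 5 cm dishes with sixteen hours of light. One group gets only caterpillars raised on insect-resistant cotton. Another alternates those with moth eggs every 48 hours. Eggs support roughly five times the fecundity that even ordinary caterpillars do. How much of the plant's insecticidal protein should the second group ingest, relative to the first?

Your groups will meet the same prey after very different preceding days. Conditions leave a physiological imprint, so matching the test doesn't match the subjects. Cereal breeders see this when an identical leaf-freezing assay predicts hardiness better in late winter than just after hardening, possibly because natural frosts have changed the leaves.

For your bugs, the imprint comes from moth eggs. One group starts each caterpillar period well nourished, while the other is chronically underfed. Assuming equal appetites would inflate the mixed group's dose, and milder harm could then be misread as tolerance.

Expect around 15%. Orius on this schedule eats only about a third as many caterpillars per period, even with nothing else in the dish, probably because reserves last until the eggs return. Multiply 0.3 by the half of the time that caterpillars are present. This approximates dose only if prey are consumed equally completely, and the evidence for the ratio is narrow. Run several pilot cycles with equal, surplus prey numbers, counting survivors every 48 hours and correcting with predator-free dishes. Interpret any toxicity against those counts, and retain the caterpillar-only group as your worst case.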